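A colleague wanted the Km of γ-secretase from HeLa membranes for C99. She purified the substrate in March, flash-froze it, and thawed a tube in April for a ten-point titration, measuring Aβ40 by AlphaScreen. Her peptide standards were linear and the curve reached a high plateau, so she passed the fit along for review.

Repeat the titration, starting reactions immediately after purifying C99. Frozen substrate, especially beyond a week at −80°C, can keep its plateau while low-substrate points scatter, lag or step. Aggregates that bridge the beads are the suspected cause, and synthetic standards miss the effect, so neither reassuring feature validates her Km. This rests on one laboratory's observations, so check it directly by serially diluting real low-substrate reactions. Calculated Aβ multiplied by the dilution factor should stay constant within replicate error. Fit v = Vmax[S]/(Km + [S]) only once that test passes.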